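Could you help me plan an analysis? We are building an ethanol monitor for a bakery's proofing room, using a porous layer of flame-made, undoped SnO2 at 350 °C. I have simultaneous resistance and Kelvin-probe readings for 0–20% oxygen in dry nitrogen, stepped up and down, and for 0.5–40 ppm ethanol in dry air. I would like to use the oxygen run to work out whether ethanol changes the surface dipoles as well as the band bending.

A work function shift is the sum of changes in band bending, electron affinity and bulk Fermi position: Δφ = qΔVs + Δχ + Δ(Ec − EF). An oxygen run calibrates the first term when the other two stay fixed. That condition is doubtful for flame-made, undoped γ-WO3, on which resistance and work function can be related non-monotonically, possibly through adsorbed oxygen molecules. Your layer is SnO2, the standard example of a response governed by band bending, so go ahead as you intended.

1. Take settled values of R and φ at every gas step. Check your instrument's sign convention when converting contact potential to work function, and estimate the noise from a steady stretch of baseline.

2. Plot each quantity against oxygen concentration. As routine quality control, see that both increase and that the downward steps reproduce the upward ones.

3. Fit ln R against φ for the oxygen run, and confirm that the points follow a line. Convert its slope s to m_ref = 1/(s·kT). At 350 °C, kT is about 54 meV, so a tenfold resistance change corresponds to roughly 124 meV times m_ref. A value of m_ref near one is consistent with depletion-controlled transport.

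4. Refer every ethanol reading to the dry air baseline, giving R/R_air and Δφ. Fit these points separately to ln(R/R_air) = Δφ/(mkT), so that you can compare m with m_ref.

5. Obtain the band bending at each concentration from m_ref·kT·ln(R/R_air). It will be negative when ethanol lowers the resistance.

6. Subtract that value from the measured Δφ to get Δχ, stating your assumption that the bulk is unchanged. Carry through both the slope uncertainty and the probe noise.

If Δχ is zero within error, band bending is enough to explain your response. A reproducible remainder suggests a dipole contribution, which you could follow up with infrared spectroscopy of the working surface.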